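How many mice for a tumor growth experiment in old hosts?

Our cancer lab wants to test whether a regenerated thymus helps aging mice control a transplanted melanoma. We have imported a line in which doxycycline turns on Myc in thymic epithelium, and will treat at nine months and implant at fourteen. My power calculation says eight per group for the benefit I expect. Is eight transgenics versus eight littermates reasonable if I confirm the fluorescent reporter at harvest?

Best answer: You need eight mice whose thymus actually grew back, so induce at least 24, and preferably over 30 to allow for bad luck and deaths. Expect about two thirds to keep an old, small thymus. Those animals light up for the reporter just like the rest, so your harvest check would pass them. Averaging them in cuts the apparent benefit to roughly a third.

Find out which are which before implanting. Thymus size at harvest is a poor substitute, since illness and tumor burden can shrink it.

First image some tumor-free young, old and induced mice by ultrasound (about 40 MHz, transversely across the upper chest), then count their thymic cells. Fit counts against volume, choose a threshold such as 1.5 times the old controls' mean count, and test it on a few more mice. Then image your whole cohort and record assignments.

Plot tumor growth separately for enlarged transgenics, unenlarged transgenics, doxycycline-fed littermates and young mice. If regrowth helps, the first group should beat the next two. Check starting health, and show the responder fraction and pooled result as well. The one-third figure rests on little evidence, so let your own scans refine it.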